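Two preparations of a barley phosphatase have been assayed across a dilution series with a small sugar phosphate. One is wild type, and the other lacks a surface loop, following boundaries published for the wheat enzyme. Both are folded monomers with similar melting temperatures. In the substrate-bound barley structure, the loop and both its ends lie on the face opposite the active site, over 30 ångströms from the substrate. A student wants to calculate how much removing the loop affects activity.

Early in a reaction at fixed substrate concentration, product equals activity per enzyme times enzyme amount times time: P = aEt. Equal product at equal time therefore gives a(mutant)/a(wild type) = E(wild type)/E(mutant).

This ratio reflects everything deleted. When an endpoint removes a substrate-contacting hinge, it mixes that contact with the loop's own effect, and extra constructs must separate them. Here both ends are far beyond the substrate's reach, so no such contact was lost. Calculate the ratio from the existing curves and report it as the effect of removing the loop in this assay.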